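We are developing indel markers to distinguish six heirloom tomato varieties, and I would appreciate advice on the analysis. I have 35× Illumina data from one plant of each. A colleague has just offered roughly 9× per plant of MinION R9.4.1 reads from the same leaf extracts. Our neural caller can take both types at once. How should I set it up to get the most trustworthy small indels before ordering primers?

Leave the MinION reads out of this step and run an Illumina-only model. Your short reads are ample. A thin layer of R9.4.1 adds contradictory alleles in homopolymers and tandem repeats, potentially tripling overall error and harming indels most. Matching the training coverage will not prevent that. Such shallow long reads earn their place when Illumina falls below about 15×.

This guidance comes from human data, and labs disagree. Compare both approaches on a well-characterised tomato line outside the training set, downsampled to your depths, and change course only if combining raises indel F1.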